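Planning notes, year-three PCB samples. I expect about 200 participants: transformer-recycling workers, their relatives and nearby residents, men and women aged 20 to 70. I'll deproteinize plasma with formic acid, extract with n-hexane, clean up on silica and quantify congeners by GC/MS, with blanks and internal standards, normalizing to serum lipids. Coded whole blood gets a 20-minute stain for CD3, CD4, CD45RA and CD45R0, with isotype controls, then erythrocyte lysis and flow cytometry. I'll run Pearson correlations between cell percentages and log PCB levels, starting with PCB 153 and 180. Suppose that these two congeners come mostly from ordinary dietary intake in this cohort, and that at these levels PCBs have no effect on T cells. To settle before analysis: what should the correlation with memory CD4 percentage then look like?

Your age range matters a great deal here. PCB 153 and 180 persist for many years, so when they come mainly from diet, their levels rise strongly with age. Older participants have accumulated them for longer and also lived through periods of heavier food contamination. Meanwhile, CD4 cells shift from CD45RA-positive naive to CD45R0-positive memory cells as thymic output falls and antigen exposure accumulates. Lipid normalization, blanks and coded samples remove none of this shared age dependence.

Is it large enough to matter? As rough estimates across ages 20 to 70, age might correlate with log PCB at 0.6 to 0.7 and with memory percentage at 0.3 to 0.5. With no other link, the expected correlation is their product, about 0.2 to 0.35. With 200 participants, anything above about 0.14 reaches nominal significance. Heavy occupational exposure could weaken the link with age, but you are supposing that diet dominates for these two congeners.

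You should therefore expect a positive, probably significant correlation with memory CD4 percentage, roughly 0.2 to 0.35, and a negative one with naive percentage, even though PCBs are doing nothing. Make your primary analysis a regression of memory percentage on log PCB with age included, allowing for curvature, and adjust for sex and participant group. Under your assumptions, the PCB coefficient should then fall to about zero, and the raw Pearson correlation should be reported only as descriptive.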